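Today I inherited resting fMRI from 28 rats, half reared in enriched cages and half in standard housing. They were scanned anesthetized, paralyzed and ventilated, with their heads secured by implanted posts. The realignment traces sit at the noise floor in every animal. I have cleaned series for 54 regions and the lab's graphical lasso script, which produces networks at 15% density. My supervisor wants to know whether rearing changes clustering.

Does the script need anything added? A density of 15% gives me pause, because graphical lasso metrics tend to follow head motion at roughly 5–25%. That matters when some subjects move more than others. With such data I would regress the global signal from every region before fitting and compare against an unregressed version. Simply including that signal as another node would leave the motion dependence in place.

These heads, though, were fixed, the animals were paralyzed, and the traces show no measurable movement in either group. There are no differences in head motion to masquerade as a housing effect. Removing the global signal for that purpose would gain me nothing, and it could distort a real group difference. A displacement covariate would mostly represent registration noise.

So I will run the script as it stands. I will tune each rat's penalty to reach 15% density, confirm that the edge counts match, and compute mean clustering. Then I will compare the rearing groups, allowing for shared cages, and report the difference with its confidence interval and the realignment summaries.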